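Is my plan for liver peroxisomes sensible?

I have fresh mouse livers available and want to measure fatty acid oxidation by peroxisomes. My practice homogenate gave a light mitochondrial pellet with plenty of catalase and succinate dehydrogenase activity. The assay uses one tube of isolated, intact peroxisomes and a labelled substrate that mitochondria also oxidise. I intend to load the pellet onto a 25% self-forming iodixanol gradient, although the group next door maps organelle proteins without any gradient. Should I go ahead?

Organelles can contaminate each other's fractions and still have clearly different distributions across a whole series. That is all a protein map needs. After gentle lysis of cultured cells, finely stepped differential centrifugation can distinguish peroxisomal from mitochondrial profiles, probably through size, and can do so better than an 8–18% iodixanol gradient. Its weaker pairs tend to be peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion. For your neighbours, insisting on a gradient just because a pellet was mixed could be a mistake.

Your assay, however, uses one tube, and any mitochondria in it can contribute to the signal. You need physical purity, so go ahead. For mouse liver, pelleting followed by a dense iodixanol gradient is a good way to get it.

1. Homogenise fresh liver gently in cold, isotonic, detergent-free sucrose.
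2. Remove debris, nuclei and heavy mitochondria, then collect the light mitochondrial pellet as you did before.
3. Resuspend it gently, bring it to 25% iodixanol under isotonic conditions, and spin with the self-forming gradient settings specified for your rotor.
4. Collect fractions along the entire tube. Expect peroxisomes at higher density than mitochondria.
5. Measure catalase and succinate dehydrogenase in every fraction, and blot for a membrane marker of each organelle, since catalase leaks from damaged peroxisomes. Check ER and lysosomal markers too.
6. Pool the fractions with strong peroxisomal signal and the least mitochondrial signal, even at some cost in yield.
7. Assay the pool promptly, and report its residual mitochondrial marker activity alongside the oxidation rate.

Results with iodixanol vary between laboratories, and it is unclear how much of that comes from tissue, prior pelleting or gradient range. Let your own marker measurements decide which fractions you keep.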